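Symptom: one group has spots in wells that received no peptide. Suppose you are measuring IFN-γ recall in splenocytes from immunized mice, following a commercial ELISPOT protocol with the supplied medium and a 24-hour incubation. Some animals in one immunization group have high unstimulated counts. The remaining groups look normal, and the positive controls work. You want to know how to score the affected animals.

**Possible explanation:** The counts may depend on the kit medium, which can give high background in one group alone. Normal wells elsewhere are insufficient grounds for scoring these mice as activated in vivo. Avoid relying on subtraction, which undercounts recall if peptide-responsive cells also make the background spots.

**Test:** Replate spare cells from affected and unaffected mice in both kit medium and base RPMI. Supplement the RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin, but no serum. Incubate 400,000 cells per well for 24 hours with and without 20 µg/mL matching peptide, keeping irrelevant-peptide and positive controls.

**Action:**

- When both media give high background, look into handling and in vivo activation.
- When neither does, question the freezing or the initial assay.
- When RPMI removes recall too, check viability and positive controls.
- When RPMI alone removes background and recall persists, score every group in RPMI. List each mouse's unstimulated counts and describe the excess as medium-dependent.

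If you cannot run both media, move all groups to base RPMI for the 24-hour assay.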